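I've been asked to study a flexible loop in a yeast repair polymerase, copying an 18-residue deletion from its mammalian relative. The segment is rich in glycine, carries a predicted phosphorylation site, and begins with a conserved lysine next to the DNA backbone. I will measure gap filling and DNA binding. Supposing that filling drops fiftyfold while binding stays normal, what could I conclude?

I would be removing a whole region and naming just one of its properties as the cause. Parts of proteins often do several jobs, so a single alteration can end them all and make the favoured job seem indispensable. The YAP mutation used to block binding to the gene regulator TEAD also weakens association with SRF, and so can make TEAD look necessary when it isn't.

Here I'd be crediting the flexible stretch with whatever the lysine does to position DNA. I could claim only that something in those 18 residues matters. Normal binding wouldn't help, since an enzyme can hold DNA without aligning it for catalysis.

A borrowed deletion can owe its phenotype to one boundary residue. That is true of loop 2 in fish polymerase θ, where restoring a primer-binding arginine rescues hairpin extension. My lysine is only a suspect, so I'll delete the interior alone, add the lysine back to the borrowed deletion, and change it to alanine in intact enzyme. Across a thousandfold titration, two active deletions and a weak point mutant would implicate the hinge. If folded, hinge-sparing deletions remain weak, the body probably contributes.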